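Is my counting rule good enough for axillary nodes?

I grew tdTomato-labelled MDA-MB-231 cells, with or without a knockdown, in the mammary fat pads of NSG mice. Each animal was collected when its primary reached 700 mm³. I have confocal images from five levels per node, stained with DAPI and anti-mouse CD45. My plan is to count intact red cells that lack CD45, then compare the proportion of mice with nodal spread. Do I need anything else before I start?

**Best answer:** Your rule is suitable, so go ahead.

It would give trouble in an immunocompetent host. There, tdTomato draining from the tumour collects on follicular dendritic cells in B-cell follicles, apparently as immune complexes. Those cells are nucleated and CD45-negative, so they pass for metastases unless you identify them with CD21/35 and IgD.

Your hosts, however, are NSG mice. They have no mature B cells, make no antibodies, and do not develop follicles with mature follicular dendritic cell networks. Staining for those structures would give you nothing to exclude.

Macrophages can still swallow tumour debris, but your CD45 stain and a look at cell shape address that. Require a nucleus and cytoplasm filled with tdTomato, and disregard red specks inside CD45-positive cells.

Have someone code the images, fix your positivity cutoff beforehand, and make one call per mouse. If you also want burden, divide the tumour area summed over your five levels by the summed node area and multiply by 100. Collecting at the same tumour volume has already dealt with differences in primary size.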